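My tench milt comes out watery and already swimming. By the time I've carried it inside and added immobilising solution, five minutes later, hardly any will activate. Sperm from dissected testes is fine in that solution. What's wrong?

Your milt is almost certainly contaminated with urine, which is very common when stripping tench. The dilute urine activates the sperm, and they exhaust themselves and suffer osmotic damage within a minute or two. The good testicular sample suggests that your solution is fine and is simply arriving too late.

Take it to the fish and collect straight into it. Preload a syringe or tube with cold immobilising solution, allowing at least two volumes per volume of milt, and mix as you collect. Before stripping, press gently to empty the bladder, then dry the vent and surrounding skin, since tank water has the same effect. Use a separate tube for each fraction so that one spurt of urine doesn't spoil everything. Keep the samples in a shallow layer over ice and use them within a few hours.

To confirm this, collect part of one male's milt directly into solution and dilute the rest after five minutes. The first should be still until you add water and then swim well. If it is already swimming in the tube, increase the proportion of solution. If it is still but activates weakly, check that you are diluting it enough with water, and retest after 30 to 60 minutes on ice, as partly spent sperm can recover somewhat.

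For males that never give usable milt, testicular sperm remains a sound fallback.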